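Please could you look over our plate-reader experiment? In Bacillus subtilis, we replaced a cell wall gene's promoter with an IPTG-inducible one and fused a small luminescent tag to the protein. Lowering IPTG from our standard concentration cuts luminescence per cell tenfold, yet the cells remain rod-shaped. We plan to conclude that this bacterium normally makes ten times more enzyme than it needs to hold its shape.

Your conclusion concerns the native promoter's output, which you have not yet measured. At standard IPTG, the replacement could drive much more or much less expression, and the tag may affect stability too. Were the induced level eight times the natural one, your tenfold cut would leave 80% of normal. Luminescence cannot settle this, because wild-type enzyme emits no light.

Bring in the strain you started from. Grow it and independent engineered isolates at both IPTG concentrations, with three or more biological replicates, and sample at the same growth phase. Measure cell shape throughout, and assay the enzyme by targeted mass spectrometry using peptides shared by both strains.

With normalised abundances, calculate B = engineered / parent at standard IPTG, and r = low IPTG / standard IPTG in the engineered strain. The fraction of the natural level is W = B × r. Give uncertainties, and verify that IPTG does not change the parent.

A tenfold surplus is supported only if W is about 0.1 or less and shape matches the parent. If W approaches one, reduce IPTG further or use tighter repression.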